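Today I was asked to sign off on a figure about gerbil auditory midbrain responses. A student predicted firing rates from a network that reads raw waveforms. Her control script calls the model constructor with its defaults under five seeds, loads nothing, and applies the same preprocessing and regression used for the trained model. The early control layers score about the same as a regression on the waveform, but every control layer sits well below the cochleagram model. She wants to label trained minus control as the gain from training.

An untrained network losing to a cochleagram makes me ask how it was built. If it had been made by permuting trained weights, it might have lost sound information that a new network would keep, and the subtraction would credit that damage to training. But her script never loads anything. These are ordinary default initializations, with no learned weights or normalization statistics, so they are the right reference.

The low score also makes sense. The yardstick for early untrained layers is a linear model of whatever the network receives. Hers receives waveforms, and its early layers match the waveform regression. A cochleagram supplies frequency analysis and compression that random weights need not provide, so falling below it is no sign of a fault.

I'll approve the subtraction as she has it, averaged over the five seeds, with the cochleagram score shown alongside. The caption can mention that the gain probably includes learning something like a spectrogram, so a network fed spectrograms would be expected to gain much less. Nothing needs rerunning.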